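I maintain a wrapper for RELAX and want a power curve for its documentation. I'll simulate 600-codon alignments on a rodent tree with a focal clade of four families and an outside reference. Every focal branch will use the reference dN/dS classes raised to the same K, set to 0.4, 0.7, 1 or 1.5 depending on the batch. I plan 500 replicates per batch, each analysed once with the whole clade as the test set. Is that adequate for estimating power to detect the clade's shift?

Yes. A test spanning several families gives a misleading direction when those families have shifted opposite ways, because one fitted K cannot describe them all. With real sequences, that possibility is the reason to test each family against a common outside reference. Your simulator gives every focal branch the same K, so the assumption holds by construction. Family-level runs would have no conflict to uncover, and would measure the power of smaller tests than the one you want to document.

Use the same test and reference labels for simulation and fitting, and fix the significance threshold beforehand, say at 0.05. For each batch with K different from 1, count the fraction of replicates that reject K = 1 with an estimate on the correct side. Use the K = 1 batch to obtain the false positive rate. For each fraction p, give the Monte Carlo standard error as the square root of p(1 − p)/500. Rerun any fits that fail to converge, and record how many needed it.

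Go ahead with one whole-clade test per replicate.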